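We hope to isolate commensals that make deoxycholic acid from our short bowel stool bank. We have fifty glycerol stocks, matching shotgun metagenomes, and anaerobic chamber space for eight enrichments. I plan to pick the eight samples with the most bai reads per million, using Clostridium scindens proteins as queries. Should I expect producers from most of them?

Your ranking treats the amount of a marker as the amount of its intended owner, in a setting where it may have several. Selection of that sort also gathers whatever else carries the marker. Fly researchers encounter this when a supposedly brain-specific tool activates nerve cord neurons too, and the brain gets credit for a sleep change that probably arises elsewhere.

In your bank, the extra contributors are probably nonproducers with enzymes from the same large families. Short bowel samples can show baiA, baiB, baiCD, baiF and baiH all at once while holding only traces of secondary bile acids. I can't predict your yield, but several top-ranked stocks could contain no producer, while useful ones stay frozen.

I would choose by baiE, though the evidence for it is still modest. Let baiG or baiI raise your confidence, but keep candidates without them, since Eubacterium c-25 makes deoxycholic acid with no baiG ortholog. Add that strain, Dorea AM58-8 and uncultured Oscillospiraceae to your queries before rejecting any stock. Just easing the identity threshold could send you after baiE-like genes with no complete operon. If you have spare stool, confirm deoxycholic acid in the shortlisted samples before starting the enrichments.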